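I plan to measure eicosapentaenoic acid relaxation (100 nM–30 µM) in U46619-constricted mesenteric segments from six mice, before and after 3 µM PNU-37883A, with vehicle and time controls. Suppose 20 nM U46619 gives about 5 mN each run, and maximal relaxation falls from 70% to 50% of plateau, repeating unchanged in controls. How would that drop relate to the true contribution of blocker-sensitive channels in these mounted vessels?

My first question is whether the two percentages share a baseline. Blocking vascular ATP-sensitive potassium channels could depolarise the muscle and strengthen the U46619 constriction, and a more strongly constricted vessel often relaxes proportionally less. For the same 3.5 mN relaxation to read as 50% instead of 70%, though, the plateau would have to rise from 5 to 7 mN. Here the same agonist concentration gives about 5 mN in every run, so that explanation fails.

Next I wonder about the order, since the blocker always comes second. Residual eicosapentaenoic acid in the membranes, or a tiring endothelium, could weaken a second curve. But that would have to cost about 20 percentage points, and the vehicle and time controls repeat unchanged. I can set it aside too.

That leaves how completely the subtraction captures the channels' role. At 3 µM, PNU-37883A should inhibit them substantially, though perhaps not fully, and parallel relaxing pathways could cover some of the loss. Either would make the drop somewhat small. For the channels to account for most of the response, however, well over a third of their effect would have to escape detection, and nothing here points to that. Showing that this concentration largely suppresses a submaximal pinacidil relaxation would tighten the estimate.

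So I would take the drop as a fair estimate of the blocker-sensitive contribution in these mounted vessels. Relaxation falls from about 3.5 to 2.5 mN, a loss of 1 mN or 20 percentage points, which is roughly 29% of the original maximal response. The remaining 71% or so persists with the blocker present. Any incomplete block would make that estimate somewhat conservative, but there is no reason to correct it for starting tension or rundown.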